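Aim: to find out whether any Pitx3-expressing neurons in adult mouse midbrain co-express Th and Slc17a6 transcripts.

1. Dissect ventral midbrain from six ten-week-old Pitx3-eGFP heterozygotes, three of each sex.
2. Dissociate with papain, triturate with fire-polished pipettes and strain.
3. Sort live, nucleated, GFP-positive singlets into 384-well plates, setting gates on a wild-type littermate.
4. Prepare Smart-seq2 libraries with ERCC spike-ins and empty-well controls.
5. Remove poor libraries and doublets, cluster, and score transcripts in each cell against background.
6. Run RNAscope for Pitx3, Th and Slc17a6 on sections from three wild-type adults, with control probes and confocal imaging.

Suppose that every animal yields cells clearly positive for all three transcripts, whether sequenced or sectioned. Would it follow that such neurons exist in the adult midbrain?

Since the claim is only that such neurons exist, we need to ask what could manufacture a triple-positive cell. In the sequencing arm, a dopamine neuron could be sorted with a glutamatergic neighbour or an attached fragment, or pick up Slc17a6 RNA released during trituration. Singlet gates, doublet removal and background scoring reduce those risks, although empty wells cannot fully capture debris stuck to a cell. However, the sections were never dissociated, so none of this would explain the same result in intact tissue. That also deals with transcription induced by the stress of papain digestion.

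We might then worry about the reporter. If eGFP replaces one Pitx3 allele, reduced dosage could shift gene expression, and lingering GFP could mark cells that no longer transcribe Pitx3. But we score the Pitx3 transcript itself, and the RNAscope uses wild-type animals. Similarly, Slc17a6 is expressed more widely in dopamine neurons during development, but we are measuring RNA present in adults, so developmental history alone would not give a positive.

The sections have their own weakness, because closely packed cells can overlap and puncta can be assigned to the wrong one. Confocal imaging limits that, and the control probes address nonspecific signal. These transcripts are also concentrated in cell bodies, so glutamatergic terminals contacting a dopamine neuron are unlikely to make it clearly positive. For the conclusion to be wrong, we would need separate artefacts in sorted cells and intact sections to agree in every animal. Cell identity is little concern, since Pitx3 and Th together in this region strongly indicate neurons, and clustering provides a further check. Losing fragile cells or missing scarce transcripts would affect how common the population appears without creating it.

So yes, it would follow, with high confidence, that some Pitx3-expressing neurons in the adult mouse midbrain co-express Th and Slc17a6 transcripts. The remaining risk of a false positive is small, and we can go ahead with the plan and this reading unchanged.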